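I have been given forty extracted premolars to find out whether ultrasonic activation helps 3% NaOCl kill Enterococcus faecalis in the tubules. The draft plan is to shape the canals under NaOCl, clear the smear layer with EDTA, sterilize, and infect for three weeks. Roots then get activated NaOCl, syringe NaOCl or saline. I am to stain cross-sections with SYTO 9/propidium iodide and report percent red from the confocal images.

The shaping step has to change. NaOCl damages collagen, EDTA worsens the erosion, and the dentin can then stain red with no bacteria in it. Because that color weakens away from the canal, even my saline group could look disinfected. I'll shape under saline, use sonically activated 17% EDTA for the shortest time that opens tubules, and rinse with ultrapure water.

Two treatments still contain NaOCl, so percent red may flatter both. Alongside untreated infected and uninfected controls, I need uninfected premolars given each full treatment and imaged identically. The evidence is mostly qualitative, so these will show how much it matters here. I'll accept only bacterial signal inside tubules, checking that uninfected roots score almost no killing. Failing that, I'll use culture.

For each root third, I'll outline the dead zone, subtract the lumen, and record the fraction of evaluable sectors, from 16 equal ones, with green survivors where irrigant reached. Both outcomes are exploratory. I'll model log area and beta-binomial sector counts on treatment, level and sclerosis, with a random tooth intercept.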